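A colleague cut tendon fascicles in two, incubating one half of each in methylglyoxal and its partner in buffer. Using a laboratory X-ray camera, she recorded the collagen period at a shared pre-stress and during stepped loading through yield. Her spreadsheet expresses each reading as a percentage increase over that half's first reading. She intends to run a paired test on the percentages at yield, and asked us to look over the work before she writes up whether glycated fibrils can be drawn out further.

Methylglyoxal can shorten the collagen period before the stretch begins. At high doses the loss can be 1–2 nm, while a native fibril gains only a little over 2 nm by yield. Two halves could therefore yield at an identical period and receive very different percentages. Pairing cannot remove this, because treatment acts on only one partner. Subtracting the first reading without dividing keeps the offset too.

She should begin with the paired differences in starting period, D₀, since evidence on the shift is sparse and her dose may behave differently. If these are negligible beside control extension, her planned test stands.

Otherwise, she should redraw stress against absolute period, D, and make D at consistently defined yield her main outcome. Taking treated minus control within each pair, she can report Δextension = ΔD_yield − ΔD₀, with a confidence interval for each term. Stiffness should be the steepest slope of smoothed fibril stress against D, in MPa/nm. Her percentages can stay as supporting figures, but only ΔD_yield can show that glycated fibrils reach a longer period.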